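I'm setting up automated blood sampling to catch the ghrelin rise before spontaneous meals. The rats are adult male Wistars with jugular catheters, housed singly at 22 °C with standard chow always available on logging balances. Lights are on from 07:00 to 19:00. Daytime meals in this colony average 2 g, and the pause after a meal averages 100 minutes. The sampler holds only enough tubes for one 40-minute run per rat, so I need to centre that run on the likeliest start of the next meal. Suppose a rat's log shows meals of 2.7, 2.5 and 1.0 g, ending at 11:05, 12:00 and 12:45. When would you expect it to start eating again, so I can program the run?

The last meal was 1.0 g, half the colony average, so scaling the usual pause would give 50 minutes and a start at 13:35. However, that meal landed on top of two large ones. The rat took 6.2 g in under two hours, whereas 2 g per 100 minutes implies that it normally works through only about 1.2 g an hour in daylight.

Chow leaving the balance could have been spilled or carried off. That would shorten the wait, but these are ordinary meal sizes, and routine crumbling is already built into the colony average. No cage mate could have taken it, and at 22 °C there is no unusual heating demand to burn it off.

Once swallowed, the food sits in the stomach and is metered into the intestine. Counting from about 10:55, the usual rate would dispose of a little over 2 g by 12:45, leaving about 4 g. The small third meal therefore looks more like a meal cut short by fullness than the prelude to early hunger. Clearing the remainder at the same rate would take 200 minutes, until about 16:05.

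That is probably too late, because a fuller stomach empties faster. If emptying scales roughly with the square root of its contents, about 2.4 g would remain at 12:45, and would last until around 14:35. Yet food that leaves early has not vanished. It becomes intestinal nutrient and stored fuel, which should keep ghrelin down and postpone eating, so I favour a time between these estimates.

The two short gaps could indicate a habitually frequent eater, but sustaining that pace would mean nearly three times normal daytime intake, so a passing cluster is likelier. The surge before lights-off should matter little in mid-afternoon.

I would expect the next meal at about 15:20 and program the run for 15:00 to 15:40, checking beforehand that there is no pile of dropped chow under the hopper. I am fairly confident that the pause will be much longer than 50 minutes, but spontaneous meals vary enough that even this window has perhaps a one-in-three chance of catching the start.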